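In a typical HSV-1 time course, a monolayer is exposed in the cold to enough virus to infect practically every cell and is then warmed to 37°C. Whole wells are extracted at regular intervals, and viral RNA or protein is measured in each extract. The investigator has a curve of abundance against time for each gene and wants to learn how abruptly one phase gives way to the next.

Warm the cold-bound cells quickly to 39°C and keep them there. The reason follows from what an extract measures.

Suppose a cell starting at time T contains f(t − T) of a product at time t. The extract reports the average of f(t − T) over all cells. Even an instantaneous switch therefore appears as the cumulative distribution of T, whose middle half ordinarily covers about an hour.

Now write T = E + N, where E is the time to nuclear entry and N is the subsequent wait. If they are independent, Var(T) = Var(E) + Var(N). Perfectly coordinated entry removes only the first term, and the second appears to be large. We therefore need conditions that narrow onset itself, which 39°C does best.

Dose matters separately. The infected fraction, 1 − exp(−MOI), passes 99% at 5 but contains no time term. Choose about 20, which roughly halves the first-to-median gap while scarcely changing the interquartile range.

Pair samples with equally heated mocks. Because support comes chiefly from a heat-responsive reporter in Vero cells, verify native gene onset in your own, and do not assume late synchrony.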